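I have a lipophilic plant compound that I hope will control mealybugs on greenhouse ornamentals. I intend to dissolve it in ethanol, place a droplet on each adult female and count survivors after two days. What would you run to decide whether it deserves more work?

The usual approach is to dose in solvent alone and go higher if nothing dies, but that can discard a working insecticide. In adult Asian citrus psyllids, 0.01% Tween-80 raises VU041's contact potency more than tenfold. Your compound and insect differ, so check. In one cohort, run a moderate and a high dose with and without 0.01% Tween-80, each against its own vehicle control. Keep the surfactant if it improves kill, omit it if both preparations work equally well, and reduce or replace it if it kills controls. Don't reject the compound on ethanol-only results.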